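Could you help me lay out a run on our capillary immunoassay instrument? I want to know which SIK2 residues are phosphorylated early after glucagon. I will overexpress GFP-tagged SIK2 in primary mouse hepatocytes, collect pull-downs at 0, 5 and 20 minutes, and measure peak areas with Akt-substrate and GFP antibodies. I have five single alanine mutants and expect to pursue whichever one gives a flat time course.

Leave room in the run for combined mutants. On conventional blots of SIK2 overexpressed in hepatocytes, this antibody detects several sites, and the glucagon response survives single substitutions but disappears with three or four together. Your capillaries separate proteins by size, so those sites will all feed the same peak. Waiting for a flat single mutant would make you pass over real sites.

1. Retain all five residues as candidates, even if their peaks still rise.

2. Submit untreated and glucagon-treated wild-type SIK2 for mass spectrometry to find the responsive sites, including any outside your five.

3. Confirm these on endogenous SIK2 at your chosen times, with site-specific antibodies validated against the alanine mutants.

4. Build combinations of the responsive sites, up to triples and quadruples. Run them with wild type and the singles, keeping expression near endogenous levels.

5. Divide each phospho peak area by its GFP peak area, and subtract the same construct's time-zero ratio.

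Take forward the combination whose rise falls to background, and use the site-specific measurements to say which residues respond by five minutes.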